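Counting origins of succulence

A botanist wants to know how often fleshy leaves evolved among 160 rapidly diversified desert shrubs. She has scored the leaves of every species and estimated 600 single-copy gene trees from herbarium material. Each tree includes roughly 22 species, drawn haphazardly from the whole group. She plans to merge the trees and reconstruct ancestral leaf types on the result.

Misplaced species can create false origins, so begin with the amount and pattern of missing data. Clade-restricted loci favor support-weighted ASTRID. Scattered absences of 20–60% favor hybrid weighted ASTRAL, which can nevertheless trail ASTRAL-III at 80%. With 86% scattered absence, the botanist should build trees using Asteroid, unweighted ASTER and ASTRAL-III, then count origins on each. Asteroid usually leads this trio, and ASTRAL-III may deteriorate past 90%. Origins that depend on disputed clades remain uncertain. Because the thresholds are provisional, simulations reproducing her gaps should guide close decisions.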